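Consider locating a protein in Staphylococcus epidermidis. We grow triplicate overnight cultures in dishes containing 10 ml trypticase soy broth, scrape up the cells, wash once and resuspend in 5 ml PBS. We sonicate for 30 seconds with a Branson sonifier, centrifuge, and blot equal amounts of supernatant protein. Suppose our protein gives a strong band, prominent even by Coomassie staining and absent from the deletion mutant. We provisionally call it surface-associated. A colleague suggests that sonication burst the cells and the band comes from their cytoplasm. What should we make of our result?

From the bacterium's side, this is a fairly mild experience. It spends the night building a thick, heavily cross-linked peptidoglycan wall, which easily protects it through scraping and a wash in PBS. Most freely secreted protein leaves with the broth. Thirty seconds of sonication then pulls the cell from its neighbours and strips off loosely bound material, but small staphylococcal spheres are hard to break. Efficient lysis usually takes bead beating, lysostaphin or much longer sonication.

A few cells will rupture, and some will have autolysed overnight, leaving cytoplasmic proteins on their neighbours. That could explain a faint band on a sensitive immunoblot. To explain a prominent Coomassie band, however, leakage would have to supply much of the extract, and your protein would have to be among the most abundant in the cytoplasm. You would then expect a crowded lane resembling whole-cell lysate, which you can check on your gel.

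Your provisional reading is reasonable. The deletion mutant supports the band's identity, and its easy release from largely intact cells points to a protein held noncovalently on the surface or in the surrounding matrix. This preparation doesn't distinguish those two locations, but bursting during sonication is an unlikely explanation.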